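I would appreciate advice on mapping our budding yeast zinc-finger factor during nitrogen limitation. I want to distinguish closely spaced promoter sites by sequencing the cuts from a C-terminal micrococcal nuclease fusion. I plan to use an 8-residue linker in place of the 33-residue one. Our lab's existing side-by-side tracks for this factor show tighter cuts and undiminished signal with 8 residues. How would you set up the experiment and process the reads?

Your reads will arise when calcium switches on the nuclease carried by the bound factor, leaving fragment ends close to each occupied site. It is tempting to assume that a shorter connection must concentrate those ends. Among yeast general regulatory factors, it instead gives much the same pattern or sometimes no cutting, which is why 33 residues is the normal default. Your lab's direct comparison settles the matter for this protein, however. You have the benefit without a signal penalty, and need not repeat the test.

Grow the fusion strain and a free nuclear nuclease strain under each nitrogen condition. Permeabilize the cells, add calcium to 2 mM at 30°C, and take your site-calling sample at about 30 seconds. For each library, multiply per-base end counts by the ratio of genome size to mapped fragments, then subtract the corresponding control.

Inspect closely spaced sites individually. For the overall footprint, orient strong motif matches (p < 0.001) by strand and average over 100 bp. If you add longer digests, confirm any new poor-motif peaks by another assay.

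Go ahead with the eight-residue linker.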